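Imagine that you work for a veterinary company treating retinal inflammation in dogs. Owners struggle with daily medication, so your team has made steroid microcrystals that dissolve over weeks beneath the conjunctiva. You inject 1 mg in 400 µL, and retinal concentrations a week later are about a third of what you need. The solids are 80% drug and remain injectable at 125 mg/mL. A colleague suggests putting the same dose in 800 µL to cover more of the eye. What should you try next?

I would go down in volume. Your colleague is counting the extra sclera available for absorption. But think about what lies over that bleb: conjunctiva, full of blood vessels and lymphatics that carry drug away. Spreading the crystals may speed that loss, while a compact deposit may last longer. At the same dose, the small injection can put several times more drug in the retina.

How small can we go? Divide the dose by the drug fraction, and you have 1.25 mg of solids. Divide that by 125 mg/mL, and you have 10 µL. Put it well back on the globe. First, though, assay what actually leaves your needle, because settling and dead space can steal much of so small a dose.

Now, the evidence is limited, the clearance explanation is untested, and I cannot promise you the same gain in dogs. So compare 10 with 400 µL, changing only the saline. Note any leakage, and measure retina separately from choroid at one week. And don't assume that this carries over to solutions or to polymers that control release.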